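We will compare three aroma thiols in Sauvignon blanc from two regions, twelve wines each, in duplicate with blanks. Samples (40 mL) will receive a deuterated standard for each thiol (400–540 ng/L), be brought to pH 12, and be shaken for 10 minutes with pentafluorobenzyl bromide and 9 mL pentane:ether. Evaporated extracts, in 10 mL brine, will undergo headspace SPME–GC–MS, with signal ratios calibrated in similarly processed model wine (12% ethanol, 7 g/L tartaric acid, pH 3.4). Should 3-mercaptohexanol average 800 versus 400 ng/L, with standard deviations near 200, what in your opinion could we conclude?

The difference is 400 ng/L, with a standard error of 200 × √(2/12), or about 82 ng/L. Explaining it as an artefact requires a twofold bias between regions.

Real wine contains phenolics, sulfite and other thiols that compete for reagent, and extractives that compete for the fibre. These could reduce signals considerably, but deuterated 3-mercaptohexanol suffers essentially the same losses. The ratio therefore survives, provided peaks remain quantifiable.

Alkaline hydrolysis of 3-mercaptohexyl acetate is less fully corrected. At 0.01 M hydroxide, a rough rate constant of 0.1 per molar per second gives up to about 45% conversion in ten minutes, less as extraction shelters the ester. Each 100 ng/L of acetate could thus add roughly 35 ng/L of mercaptohexanol. Creating the whole gap would require a regional acetate excess above 1,000 ng/L, implausible when the acetate is normally the minor form. Any chain-labelled acetate standard could also hydrolyse and inflate the internal standard, but equal spikes and similarly processed calibrants largely cancel this.

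The first region's sampled wines can be concluded to contain more 3-mercaptohexanol, roughly twice as much, with a 95% interval for the measured difference of about 230–570 ng/L. Hydrolysis may modestly bias absolute values, and the comparison does not separate growing conditions from winemaking.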